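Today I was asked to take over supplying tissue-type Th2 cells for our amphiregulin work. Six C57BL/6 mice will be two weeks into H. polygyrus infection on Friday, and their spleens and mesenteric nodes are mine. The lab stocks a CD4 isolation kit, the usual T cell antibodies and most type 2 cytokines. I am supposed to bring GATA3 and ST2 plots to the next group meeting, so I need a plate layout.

My habit would be to coat plates with anti-CD3/CD28 on Thursday. But these Th2 cells have already met their antigen, and what they lack is a cue from tissue. Further receptor stimulation would leave me with fewer ST2+ cells, both proportionally and in total, and IL-33 would barely rescue that. Worm antigen would also give ST2-negative cells.

So my main wells stay uncoated, and the IL-4 and anti-IFN-γ stay in storage. Each well of a 12-well plate gets 600,000 CD4+ cells in 1.2 mL complete RPMI, with human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL, for five days.

Should I sort for ST2 first? No, that would discard negative Th2 cells whose progeny can turn positive. Would TSLP raise the yield? It will only if IL-25 goes in too, so I will try both at 25 ng/mL in spare wells.

My controls will be IL-2 alone and anti-CD3/CD28. I will rank conditions by absolute GATA3+ST2+FOXP3− counts and save supernatants, since IL-2-only cells can stain for amphiregulin after PMA/ionomycin while secreting essentially none in culture.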